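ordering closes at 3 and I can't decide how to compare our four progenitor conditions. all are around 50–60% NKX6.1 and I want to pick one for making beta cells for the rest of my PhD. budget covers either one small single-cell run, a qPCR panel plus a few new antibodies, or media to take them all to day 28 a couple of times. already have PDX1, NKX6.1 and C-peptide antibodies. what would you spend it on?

Buy the media and take all four to day 28 twice. You're choosing on beta cell production, and neither progenitor qPCR nor one single-cell run will reliably predict that. Conditions with matching NKX6.1 can give very different yields.

Use independent differentiations, with all four conditions side by side. Your existing antibodies cover the main readout, C-peptide/NKX6.1 double positives by flow. Count cells too, so you can compare beta cell yield per starting cell. Before 3, check you have enough secondaries, fixation buffer and late-stage supplements.

Freeze RNA, fixed clusters and supernatants from a low and high glucose challenge to analyse when money allows. Fix some stage 4 cells too, since intestinal CDX2 within the PDX1/NKX6.1 double positives may help explain a poor yield, especially without BMP inhibition. Low CDX2 can't pick the winner, so that antibody can wait. If two conditions tie, take the cheaper or more consistent one, and confirm glucose-responsive secretion before committing your PhD to it.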